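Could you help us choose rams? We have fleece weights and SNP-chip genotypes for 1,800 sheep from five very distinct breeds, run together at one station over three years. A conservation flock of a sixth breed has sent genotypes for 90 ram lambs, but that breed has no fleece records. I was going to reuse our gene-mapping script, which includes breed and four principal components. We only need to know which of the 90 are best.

Take breed and the components out of the fixed effects first. They belong in gene mapping, but can worsen the order of lambs within an unrecorded breed. A breed factor usually trims the predictive correlation by several hundredths, perhaps because breed differences help estimate allele effects. Components are often harmless, but their unshrunk slopes can occasionally cost several tenths.

Adjust fleece weights for year, age and sex while preserving breed differences. Build one genomic relationship matrix G that includes the lambs. Fit y = μ + u + e, with Var(u) = Gσ², and rank on predicted u.

Findings differ between research groups, so verify this in your sheep. Hide one breed's records completely, predict it with each candidate model, and correlate predictions with its adjusted weights. Repeat for all five, examine average and worst losses, and restore a term only if it helps consistently. A tie under random cross-validation tells you little, since every breed stays in training.

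Finally, subtract the leading components' contribution from G. If few links remain between the lambs and your sheep, treat the ranking cautiously.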